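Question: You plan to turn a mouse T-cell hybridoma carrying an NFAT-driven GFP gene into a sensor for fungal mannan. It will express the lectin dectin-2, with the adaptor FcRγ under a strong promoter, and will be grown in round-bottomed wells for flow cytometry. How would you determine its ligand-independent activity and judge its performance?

Model answer: The sensor is built from material that resembles its target. Whenever a system provides its own input, adding nothing fails to create an untreated condition. An enzyme purified from bacteria, for example, can arrive phosphorylated and active, probably through the host's kinases, so that it appears to work without needing phosphorylation.

Dectin-2 binds high-mannose glycans, including mammalian ones, and abundant FcRγ can amplify weak recognition. Wells without mannan could therefore overstate ligand-independent activity. This is the likely explanation for high baselines in monocytic reporters, but in a hybridoma it remains a suspicion.

I would first compare parental, receptor-only, adaptor-only and double-expressing cells. If the baseline depends on the receptor, I would grow cells in 25 mM mannose, 25 mM nonbinding galactose or ordinary medium for about 48 hours, allowing old GFP to clear, then read them after a 16-hour mock stimulation. A fall confined to mannose, with an unrelated pathway spared, would support recognition of the culture's glycans. Even the remainder need not be spontaneous.

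Extra adaptor can also brighten responses and lower EC50 while making doses harder to distinguish. I would therefore compare lines across ten doses by channel capacity, the information that fluorescence can carry about dose.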